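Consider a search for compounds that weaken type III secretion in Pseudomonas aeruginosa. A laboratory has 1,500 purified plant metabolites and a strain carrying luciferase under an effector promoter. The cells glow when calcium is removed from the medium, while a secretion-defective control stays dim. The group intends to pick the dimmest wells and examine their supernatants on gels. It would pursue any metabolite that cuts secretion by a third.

Measure exported protein for every metabolite, unless calibration shows that light tracks partial inhibition. The promoter senses secretion through feedback. In Yersinia, limited evidence suggests that this requires roughly 70% inhibition, so a 30–50% block can leave no signal for any cutoff to catch. Pseudomonas may differ, so titrate known inhibitors, including a partial one, and plot light against secretion on gels. If light stays level while bands fade, screen supernatants for an effector–β-lactamase fusion. Using density-corrected signals, calculate inhibition as 1 − (treated − null)/(vehicle − null), and keep reproducible hits however brightly they glow.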